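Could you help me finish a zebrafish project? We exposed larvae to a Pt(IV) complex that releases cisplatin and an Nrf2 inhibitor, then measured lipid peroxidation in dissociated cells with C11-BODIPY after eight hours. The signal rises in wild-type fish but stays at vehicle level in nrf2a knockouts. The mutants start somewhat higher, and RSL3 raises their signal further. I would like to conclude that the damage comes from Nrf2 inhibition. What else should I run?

Your complex must be reduced to release either payload, and the gene you deleted helps supply cellular reductants. The mutants may simply see less active drug. Their raised baseline fits either explanation, and RSL3 only excludes an assay ceiling.

1. Give both genotypes vehicle, complex, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin bypasses reduction, so if it works in mutants while the complex fails, suspect uptake or activation.
2. Make the deciding measurements in washed larvae at several times. Total platinum gives uptake, while LC-MS of intact complex and freed inhibitor gives release.
3. Compare genotypes. Less release at similar uptake means impaired activation. If both match, your result supports Nrf2 dependence.

Glutathione levels cannot replace these measurements, because protein cysteines can also reduce Pt(IV). Labs disagree about the need for glutathione, so your complex may be unaffected. Check by depleting it in wild types with buthionine sulfoximine and remeasuring uptake and release. For now, report only that mutants lack the response.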